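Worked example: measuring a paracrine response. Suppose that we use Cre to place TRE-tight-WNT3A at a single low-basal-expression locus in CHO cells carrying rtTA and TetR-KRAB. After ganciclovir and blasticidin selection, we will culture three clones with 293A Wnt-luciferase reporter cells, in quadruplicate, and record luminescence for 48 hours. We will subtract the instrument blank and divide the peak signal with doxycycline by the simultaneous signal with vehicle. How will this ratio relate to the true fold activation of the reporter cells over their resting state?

Your ratio equals the true fold activation if reporter cells in the vehicle wells are really at rest. Dividing induced by uninduced signal is most straightforward for intracellular products, where a little leak stays in the cell that made it. WNT3A is secreted, so leak could accumulate and stimulate neighbours, and subtracting the instrument blank would not remove that contribution.

If leak added a fraction L to the resting signal, your ratio would be the true activation divided by 1 + L. A true 50-fold response would read as 25-fold if leak doubled the baseline, but about 45-fold if it added a tenth. Your design makes the large effect unlikely. TRE-tight has little basal activity, there is one copy at a quiet locus, and TetR-KRAB actively represses it until doxycycline releases the repressor and recruits rtTA. WNT3A is also lipidated, sticks to cells and matrix, and loses activity in culture, so trace secretion does not simply build up for 48 hours. The reporter's own basal transcription should dominate the denominator, and that properly belongs to its resting state.

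The method also assumes that the paired wells differ only in induction. Growth and luciferin decline change the signal over two days, but using the simultaneous vehicle reading largely cancels them. Ordinary inducing doses of doxycycline are unlikely to alter cell number or light output enough to rival a Wnt response.

You should therefore expect the ratio to be a good approximation of the true fold activation at the time of the peak, under these coculture conditions, with at most a slight underestimate from leak. You can document this by culturing the reporters with parental CHO cells lacking WNT3A, with and without doxycycline. Both should read about the same as your vehicle cocultures.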